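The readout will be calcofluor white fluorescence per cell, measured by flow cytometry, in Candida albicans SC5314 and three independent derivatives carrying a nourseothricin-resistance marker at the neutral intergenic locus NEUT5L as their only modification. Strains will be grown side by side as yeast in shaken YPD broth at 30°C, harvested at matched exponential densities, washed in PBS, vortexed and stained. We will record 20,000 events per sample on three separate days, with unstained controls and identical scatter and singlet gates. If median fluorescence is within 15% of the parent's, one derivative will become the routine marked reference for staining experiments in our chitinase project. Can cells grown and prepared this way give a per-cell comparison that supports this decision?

Let's start with whether one event means one cell, since calcofluor stains the wall and anything stuck together reads brighter. Hyphae or chains would spoil that, but shaken YPD at 30°C keeps SC5314 growing as yeast, and vortexing and singlet gating should deal with loose clumps. A mother with an attached bud will still pass as one event. That would matter if budding differed between strains, but you're harvesting side by side at matched exponential densities, so I'd expect the same mixture in each.

The chitinase project makes me pause, because cells lacking chitinase can fail to separate, and then fluorescence per event rises without any more chitin per cell. But these aren't chitinase mutants. They carry only a marker at a neutral intergenic site, so there's no mechanism pointing to a separation defect. Transformation could have caused an incidental change, such as aneuploidy, but three independent derivatives should expose an odd clone if it affects staining.

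Could the dye run short? A million cells hold some tens of micrograms of dry matter, with chitin around a percent of that or less, so a usual stain of several micrograms or more should be in excess. Matched densities also mean any depletion would be shared. The PBS wash removes the fluorescent medium, and your unstained controls cover autofluorescence.

Then there's precision. Even with a 40% spread between cells, 20,000 events fix the median to about 0.4%, far inside your 15% margin. Day-to-day staining will probably vary more, but the parent is there each day for comparison, and three days will show whether the ratio holds.

So yes, this preparation should give the comparison you need. Run it as planned, and take a derivative that falls within 15% as your marked reference.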